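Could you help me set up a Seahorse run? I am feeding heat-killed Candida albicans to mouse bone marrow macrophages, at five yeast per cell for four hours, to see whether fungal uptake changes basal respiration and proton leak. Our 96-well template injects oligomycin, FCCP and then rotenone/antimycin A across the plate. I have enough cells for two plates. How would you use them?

Spend the first plate checking your background. The usual analysis subtracts oxygen consumption after rotenone/antimycin A from earlier readings, assuming that it never changes. In macrophages loaded with mycobacteria, FCCP followed by these inhibitors can raise it, even above baseline, making basal respiration and leak too low or negative. Evidence is limited, and yeast may behave differently, so run this pilot.

1. Divide both fed and unfed cells into two sets of at least six wells.
2. Give one set your usual injections. Give the other vehicle in place of FCCP, with identical timing.
3. Normalize the rates, confirm that the sets overlap before the second injection, and compare their final readings.

If those readings match, your template is adequate for the second plate. If the FCCP wells finish higher, keep both sets. For each condition, average the vehicle wells' lowest rates after rotenone/antimycin A. Subtract that average from the last baseline rate for basal respiration, and from the oligomycin minimum for leak. Never borrow the unfed cells' background, since uptake itself might raise it.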